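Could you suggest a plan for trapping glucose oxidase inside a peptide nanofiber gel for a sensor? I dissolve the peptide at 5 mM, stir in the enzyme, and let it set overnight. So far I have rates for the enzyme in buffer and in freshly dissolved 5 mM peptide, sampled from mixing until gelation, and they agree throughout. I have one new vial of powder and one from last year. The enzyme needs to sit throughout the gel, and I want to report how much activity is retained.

Keep setting the gel around the enzyme. That order of addition causes trouble when unassembled peptide inhibits the enzyme, as some cationic dipeptide conjugates do with RubisCO. Old powder that has partly assembled can then outperform new powder, and the remedy is to build the structures and remove leftover monomer before adding enzyme. Your enzyme, however, keeps its full rate in freshly dissolved peptide at the working concentration, when monomer exposure is greatest. A separate assembly and purification would solve no problem here.

1. Cast replicate gels by your present recipe, recording the enzyme and peptide masses.
2. Hold an equal amount of free enzyme in the same buffer for the same time and at the same temperature.
3. Rinse the gels, and measure protein and activity in the rinses to account for leakage.
4. Assay the gels against an enzyme-free gel blank. Keep them thin so that glucose and oxygen can reach the enzyme.
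5. Report retained activity as total gel activity divided by total activity of the free control.

Include both vials as an ordinary check of reproducibility.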